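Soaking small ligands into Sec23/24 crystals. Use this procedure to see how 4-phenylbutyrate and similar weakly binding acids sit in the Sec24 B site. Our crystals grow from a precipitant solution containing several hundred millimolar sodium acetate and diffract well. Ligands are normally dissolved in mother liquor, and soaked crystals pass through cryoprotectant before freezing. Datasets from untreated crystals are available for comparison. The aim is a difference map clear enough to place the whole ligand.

1. Prepare a stabilizing solution with chloride replacing acetate, keeping the precipitant and pH unchanged. Add HEPES or another suitable noncarboxylate buffer if acetate provided the buffering. Acetate binds the B-site arginines, so soaking in mother liquor pits a millimolar ligand against a large excess of competitor.
2. Move crystals into this solution in stages, then wash through several fresh drops. Gradual transfer limits cracking, and washing removes acetate from the solvent channels. Check diffraction on a spare crystal.
3. Soak with ligand in the chloride solution, trying concentrations around 10 mM and higher as solubility allows. Weak binding requires plenty of free ligand.
4. Make the cryoprotectant with chloride and the same ligand concentration, so that the last transfer neither restores acetate nor washes out ligand.
5. Collect a ligand-free control balanced with NaCl. In the old datasets, bound acetate could be mistaken for a ligand's carboxylate.
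6. Compare acetate and chloride soaks at equal ionic strength, with and without ligand. Acetate's affinity is not established, so the gain in occupancy must be checked directly.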